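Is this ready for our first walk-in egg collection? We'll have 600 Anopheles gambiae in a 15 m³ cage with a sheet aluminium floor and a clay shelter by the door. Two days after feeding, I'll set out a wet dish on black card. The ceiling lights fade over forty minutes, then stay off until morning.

Best answer: Your way of marking the dish depends on light that will be gone for most of the night. Once a small target loses its contrast, animals can be drawn to any larger surface with similar cues.

Black card may offer little contrast in darkness, and the fade lights everything alike. Meanwhile the aluminium probably resembles water. Females often lay on floors like yours, so a thin egg paper could have you doubting a perfectly good feed.

Add a dim lamp pointing at the dish, and leave it on for the whole dark period, with the ceiling lights cycling normally. Put the dish beside the clay shelter before the fade starts. Use a cool bulb on an untimed socket, and keep the beam off the metal as far as you can. Nobody has established an ideal intensity, so start very low and check for stray eggs next morning.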